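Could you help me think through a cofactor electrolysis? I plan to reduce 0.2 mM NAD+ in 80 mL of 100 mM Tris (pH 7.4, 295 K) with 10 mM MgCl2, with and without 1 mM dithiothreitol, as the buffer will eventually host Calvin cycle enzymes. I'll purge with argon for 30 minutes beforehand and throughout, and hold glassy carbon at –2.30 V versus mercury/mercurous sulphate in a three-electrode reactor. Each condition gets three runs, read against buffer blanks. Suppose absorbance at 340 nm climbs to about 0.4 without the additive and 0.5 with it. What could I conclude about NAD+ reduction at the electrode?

The obvious reading is that the electrode reduces NAD+ in both solutions. NAD+ barely absorbs at 340 nm, whereas its reduced products do, and your potential, roughly –1.65 V versus the standard hydrogen electrode, is ample to drive the reaction. Assuming a 1 cm path and NADH's coefficient of 6,220 per molar per centimetre, your readings correspond to about 64 and 80 µM NADH equivalents, or 32% and 40% of the starting material.

Could dithiothreitol be doing the reduction itself? Its formal potential is close to that of NAD+/NADH, so there is little driving force. More decisively, NAD+ needs a hydride, which thiols do not deliver at a useful rate without a catalyst such as a flavoenzyme. Your buffer contains none, so direct reduction should be negligible. You also reach 0.4 with no dithiothreitol present. Neither form of the additive absorbs appreciably at 340 nm at this concentration.

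What the absorbance leaves open is the identity of the product. On bare carbon, the first electron gives an NAD radical, which can dimerise or be reduced further to 1,4-NADH or its 1,6 isomer. These all absorb near 340 nm, so the percentages above are only equivalents. To get the yield your enzymes can use, treat an aliquot with lactate dehydrogenase and pyruvate and measure the fall in absorbance.

The reading that holds is that NAD+ is reduced at the electrode with or without dithiothreitol, and that 1 mM of the additive does not prevent it. If the difference exceeds the scatter among your three runs, about 25% more absorbance accumulates in its presence, although that need not mean 25% more active NADH.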